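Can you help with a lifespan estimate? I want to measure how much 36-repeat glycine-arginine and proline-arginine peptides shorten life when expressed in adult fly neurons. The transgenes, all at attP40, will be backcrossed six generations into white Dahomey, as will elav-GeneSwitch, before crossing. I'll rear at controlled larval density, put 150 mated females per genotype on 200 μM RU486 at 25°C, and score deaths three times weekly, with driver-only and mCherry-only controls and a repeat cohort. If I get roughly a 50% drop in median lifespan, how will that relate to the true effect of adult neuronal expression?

Let's ask what separates our peptide flies from the controls besides adult expression. With everyone on RU486, the drug and driver are shared, and mCherry at attP40 covers the insertion site and the burden of making a foreign protein. Those effects should largely cancel.

Background cancels less perfectly, since six backcrosses leave roughly 2% of unlinked donor genome plus a stretch around the insert. That might shift lifespan by several percent, but we would need something like 60 days falling to 30, which is implausible between such closely matched lines.

GeneSwitch can also leak, and mCherry won't cancel that because leaked peptide is the more toxic product. Leak in adult neurons is still part of our intended effect, so the concern is mainly developmental damage. We would expect that to be small beside sustained induction at 200 μM, and siblings on vehicle food would show its size.

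So we can read a 50% drop against induced mCherry controls as close to the true effect of adult neuronal expression, with a likely bias of only several percentage points, as a rough estimate. We should report each peptide separately, for mated females at this dose and temperature.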